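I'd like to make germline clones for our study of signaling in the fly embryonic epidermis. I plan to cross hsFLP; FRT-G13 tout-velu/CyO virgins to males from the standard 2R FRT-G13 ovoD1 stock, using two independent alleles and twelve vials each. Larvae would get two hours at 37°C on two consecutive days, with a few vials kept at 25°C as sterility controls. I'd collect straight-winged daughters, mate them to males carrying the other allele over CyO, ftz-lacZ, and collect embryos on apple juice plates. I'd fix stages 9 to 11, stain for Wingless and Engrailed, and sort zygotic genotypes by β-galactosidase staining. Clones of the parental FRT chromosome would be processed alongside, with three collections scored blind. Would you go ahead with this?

The cross should give you the females you need. The tout-velu locus lies on 2R distal to FRT-G13, so recombination there produces homozygous mutant germ cells that have lost ovoD1. Every daughter inherits hsFLP from her mother, and the straight-winged ones carry the mutant chromosome over ovoD1. Eggs from nonrecombinant germ cells would mislead you, but ovoD1 blocks their development, and your unshocked vials would reveal any leakiness. Low clone yield is possible, although two larval heat shocks across twelve vials per allele make a serious shortage unlikely.

Paternal rescue is the most obvious way to lose the phenotype, since a wild-type copy from the father can supply the missing function. Your marked balancer handles that, because ftz-lacZ is readily detected at stages 9 to 11, leaving the unstained embryos as those lacking both maternal and zygotic product. Unfertilized eggs would also lack β-galactosidase, but would not pass staging. A second mutation on the arm would become homozygous in the germline too, yet it is unlikely to be shared by two independent alleles unless it came from the parental chromosome, which you are testing alongside.

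The readout also suits the question. Wingless and Engrailed come to depend on signaling between neighboring cells over this period, so I would expect stripes to form and then fade in the mutants, with the severity depending on allele strength. Because Hedgehog and Wingless sustain each other, fading will show that the loop has failed without alone identifying which signal failed first. That is a limit on the wording of your conclusion and no obstacle to making the clones.

Yes, I would go ahead as you have planned it.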